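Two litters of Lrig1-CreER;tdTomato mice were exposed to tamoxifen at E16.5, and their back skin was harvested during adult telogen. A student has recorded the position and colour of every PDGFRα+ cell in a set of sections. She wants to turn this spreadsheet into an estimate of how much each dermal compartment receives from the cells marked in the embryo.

The usual approach treats reticular signal as background, which wrongly assumes that only upper dermal cells can inherit label.

Consider how a cell becomes red. Its ancestor recombines with a probability that depends on CreER abundance, tamoxifen exposure and reporter sensitivity. The mark then persists wherever descendants settle. Ignoring leak, a compartment's expected labelled fraction is therefore F = Σ(w × p), where w is the share descended from each ancestral class and p is that class's recombination probability.

Reticular F is zero only if every contributing class has p = 0. Recombination in weak expressers would break that condition, as would later mixing. Which actually happens remains unsettled.

In practice, low efficiency reveals mostly arrector pili and dermal papilla. High efficiency also reveals papillary cells, many sheath cells, reticular fibroblasts and infrequent Sca1+ cells in the adipose layer.

She should therefore gauge efficiency in a pilot litter, then estimate F as red PDGFRα+ cells over all PDGFRα+ cells for each animal and compartment, with sheath counted separately. Background comes from uninduced mice. No controlled dose series supplies p, so reticular F must be measured.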